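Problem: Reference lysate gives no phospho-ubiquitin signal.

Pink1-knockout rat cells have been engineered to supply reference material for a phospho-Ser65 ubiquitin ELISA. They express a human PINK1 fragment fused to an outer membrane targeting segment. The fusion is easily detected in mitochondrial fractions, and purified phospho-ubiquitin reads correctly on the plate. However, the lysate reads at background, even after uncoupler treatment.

Cells generate this signal when PINK1 arriving at depolarized mitochondria stalls at the TOM import complex and activates. A predicted helix at residues 111–135 supports this by packing against the C-terminal extension. A direct membrane anchor bypasses TOM, which probably explains why abundant fusion protein can leave ubiquitin and Parkin without detectable phosphorylation. More uncoupler is unlikely to help, and published Parkin recruitment does not guarantee a usable lysate.

1. Change the targeting first. Use wild-type PINK1, or residues 111–581 behind an HSP60, OTC or F1-ATPase beta presequence. Avoid joining PINK1's own residues 1–34 to that fragment, since this permits import without activation.
2. Inspect the insert. Keep Ile111 and everything after it, and exclude helix mutations such as C125G and Q126P.
3. Run a small pilot at controlled expression. Include wild type, kinase-inactive D384A, the original fusion and an HSP60 fusion of the same fragment.
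4. Apply vehicle or 10 µM CCCP, initially for three hours. Look for OPA1 cleavage as confirmation of depolarization and basal PINK1 cleavage as evidence of import.
5. Measure mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin by immunoblot. Correct each for mitochondrial loading, then scale to depolarized wild type.
6. Once the controls work, read the pattern. Plentiful uncleaved PINK1 without phospho-ubiquitin fits anchoring. Normal accumulation and phospho-Ser228 without phospho-ubiquitin point to substrate recognition. Low accumulation with neither phosphorylation suggests a catalytic or helix interface defect. On blue native PAGE, interface defects deplete the roughly 700 kDa PINK1–TOM complex more than D384A does.
7. Prepare reference lysate from a line with verified phosphorylation.

Evidence about anchors is limited and varies between labs, so let the pilot establish what holds in rat cells. If the anchored line does signal, titrate its expression and compare phosphorylation with Parkin recruitment before relying on it.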